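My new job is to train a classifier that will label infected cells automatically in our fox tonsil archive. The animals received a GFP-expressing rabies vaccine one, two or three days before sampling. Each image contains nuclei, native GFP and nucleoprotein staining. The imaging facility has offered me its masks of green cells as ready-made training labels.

My classifier will inherit whatever those labels miss. Green masks should work for day 1, when both markers coincide. From day 2, nucleoprotein accumulates and some brightly stained cells have no GFP, so I would be teaching the model to call them uninfected and undercount later samples. I will instead label nucleated cells by cytoplasmic nucleoprotein above unvaccinated and secondary-only background, searching whole images and storing GFP as a separate attribute. The missing share is not known, so I will measure it and validate the model separately for each day.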